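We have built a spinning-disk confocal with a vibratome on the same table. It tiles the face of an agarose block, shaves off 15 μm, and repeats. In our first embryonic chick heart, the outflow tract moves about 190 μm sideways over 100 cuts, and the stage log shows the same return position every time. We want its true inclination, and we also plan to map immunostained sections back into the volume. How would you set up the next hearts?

Your instrument builds a volume from separately stitched faces, with a blade pass between each pair. As in two-photon tomography, the specimen may creep without the stage registering anything. Just 2 μm per cut gives 200 μm over your stack and nearly 8° of false inclination, although the images look continuous. Registering on the heart would confuse this shear with its real course. Spheres resolve the ambiguity because every slice through one has the same lateral centre.

First, surround each heart with fluorescent agarose beads about 90 μm in diameter. Choose a label visible both on the confocal and after immunostaining. Aim for a few hundred per plane, and never rely on fewer than 20 for an affine fit.

Second, segment the beads in the stitched faces, using a U-Net followed by watershed, for instance. Fit a radially symmetric profile to get each radius, centre and centre uncertainty σ. Remove bad fits and unrealistic sizes.

Third, link nearest neighbours between consecutive faces, retaining beads that appear in at least two physical sections.

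Fourth, calculate all the offsets d simultaneously. Each bead b shared by faces i and j contributes r = (x_bi − x_bj) − (d_i − d_j). Set one face's offset to zero, minimise Σr²/(σ_bi² + σ_bj²), and do the same in y.

Fifth, subtract the offsets and measure the tract. Its y–z inclination is arctan[(Δy − Δd_y)/Δz].

Sixth, use bead patterns to recognise each stained section and whether it has flipped. After rough alignment, fit an affine transform from its bead centres to the corrected volume.

Finally, graph the offsets with their uncertainties against depth, look for a trend along the blade's travel, and confirm that held-out beads stand straight. Drift of a few hundred microns is known from one instrument and its cause is unproven, so yours may differ. Treat the first heart's inclination as unresolved.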